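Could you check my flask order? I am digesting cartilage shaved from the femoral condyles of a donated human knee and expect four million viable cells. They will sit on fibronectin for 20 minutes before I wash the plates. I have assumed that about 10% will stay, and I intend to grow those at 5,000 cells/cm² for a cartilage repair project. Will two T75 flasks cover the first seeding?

Yes, two should cover it. The 10% assumption can fail badly when it is borrowed for nasal septal cartilage, where about half of a fresh digest may attach. Your cells come from the femoral condyles, so you are applying an articular figure to articular tissue and can proceed as planned.

Four million multiplied by 0.10 gives 400,000 attached cells. Dividing by 5,000 cells/cm² gives 80 cm², which is just over one T75. Two flasks hold up to 750,000 cells at that density, leaving room for attachment of nearly 19%.

Count viable cells before plating, time the 20 minutes, and wash each plate in the same way. Pool the supernatant with the washes, count those cells, and subtract them from the starting number. Count a few microscope fields too, since cells lost in handling would otherwise be scored as attached. Then seed only the area your yield calls for.

Attachment results are mixed across laboratories and depend on digestion, coating and washing, so check this first count before ordering for the next knee.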